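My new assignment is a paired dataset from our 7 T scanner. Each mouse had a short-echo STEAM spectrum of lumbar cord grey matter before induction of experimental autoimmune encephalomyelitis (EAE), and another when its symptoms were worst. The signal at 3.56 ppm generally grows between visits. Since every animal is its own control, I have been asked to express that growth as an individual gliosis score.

Pairing cannot tell me which molecule changed. In this tissue the peak appears to be mainly glycine, making glycine a likelier source of the growth than myo-inositol, the conventional glial marker. I will build both into a 7 T STEAM basis at the outset and fit each visit, keeping estimates with Cramér-Rao bounds of roughly 15% or less. I should be prepared for myo-inositol to fail that test, leaving its trajectory unresolved. I can report metabolite changes that pass, but a gliosis score needs independent evidence, such as histology.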